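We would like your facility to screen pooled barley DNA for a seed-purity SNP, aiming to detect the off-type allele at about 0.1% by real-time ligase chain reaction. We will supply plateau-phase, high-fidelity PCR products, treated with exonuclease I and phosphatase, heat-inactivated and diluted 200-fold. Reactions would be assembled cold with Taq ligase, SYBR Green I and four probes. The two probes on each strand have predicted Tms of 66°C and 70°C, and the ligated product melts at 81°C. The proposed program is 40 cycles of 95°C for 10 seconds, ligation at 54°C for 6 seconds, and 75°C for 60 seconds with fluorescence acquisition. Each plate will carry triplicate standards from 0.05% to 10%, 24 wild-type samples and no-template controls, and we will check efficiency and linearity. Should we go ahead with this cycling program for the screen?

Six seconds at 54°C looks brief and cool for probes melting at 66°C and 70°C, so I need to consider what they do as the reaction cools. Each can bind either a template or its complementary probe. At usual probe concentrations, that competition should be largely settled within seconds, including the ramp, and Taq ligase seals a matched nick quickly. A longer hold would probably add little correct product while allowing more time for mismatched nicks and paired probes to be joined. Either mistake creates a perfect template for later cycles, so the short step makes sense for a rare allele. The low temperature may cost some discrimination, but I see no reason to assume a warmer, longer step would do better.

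But does ligation stop when those six seconds end? Taq ligase is still active at 75°C, which is only five to nine degrees above the predicted probe Tms. A Tm is the midpoint of a transition, so some probes will keep binding briefly to wild-type template and to each other. Across 40 cycles they would spend forty minutes at that temperature, against four in the intended ligation step. Even slow false joining could then seed enough product to bring the wild-type wells up early and hide a 0.1% allele. Efficiency and linearity could still look good, because false product amplifies just as well as true product.

The temperature suits reading an 81°C product, but acquiring fluorescence should not take a minute. I would cut that hold to the shortest our cycler reads reliably and keep the other steps. Before screening, I would run the standards and 24 wild-type samples with the new timing, and confirm that 0.1% crosses threshold at least three wild-type standard deviations ahead of the wild-type mean.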